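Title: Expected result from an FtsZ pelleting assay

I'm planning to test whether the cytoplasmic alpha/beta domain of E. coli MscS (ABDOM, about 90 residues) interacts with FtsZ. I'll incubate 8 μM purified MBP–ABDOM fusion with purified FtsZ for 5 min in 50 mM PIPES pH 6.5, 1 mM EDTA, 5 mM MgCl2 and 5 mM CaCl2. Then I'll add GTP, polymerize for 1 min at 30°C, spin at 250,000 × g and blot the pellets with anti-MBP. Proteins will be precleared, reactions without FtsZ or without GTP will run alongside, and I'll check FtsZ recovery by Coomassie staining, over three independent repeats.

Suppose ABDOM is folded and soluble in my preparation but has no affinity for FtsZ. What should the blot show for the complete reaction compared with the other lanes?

Co-sedimentation was developed for soluble proteins binding to large cytoskeletal polymers. It relies on the polymer pelleting while the unbound partner mostly stays in solution. FtsZ suits it, since GTP and magnesium at pH 6.5 support assembly, and calcium promotes bundling. The 1 mM EDTA leaves most of the divalent ions available.

The fusion must also meet that requirement. ABDOM comes from a heptameric channel, so self-association could make it sediment faster than a monomer of roughly 53 kDa. However, it is stated to be folded and soluble, and preclearing removes aggregates. Any remaining independent sedimentation would also appear without FtsZ, so it would raise the background across lanes without mimicking polymer binding.

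Another possibility is that MBP sticks to the bundles or is trapped among them. MBP is a highly soluble, somewhat acidic protein with no expected affinity for the likewise acidic FtsZ, so substantial binding is unlikely. Trapping is limited by pellet volume. As a rough estimate, tens of micrograms of FtsZ from a 100 μL reaction would hold a few tenths of a microlitre, and hence well under 1% of the fusion. That is comparable to the liquid left on the tube wall. A sensitive blot can detect it, but convincing enrichment would require considerably more.

The complete reaction should therefore show only background anti-MBP signal, similar to the lanes without FtsZ or without GTP, with at most a slight increase from trapped liquid. Coomassie staining should meanwhile show much more pelleted FtsZ with GTP, confirming that polymers were available. An input dilution series would put any faint bands in proportion, and MBP alone would be a useful check if clear enrichment unexpectedly appeared.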